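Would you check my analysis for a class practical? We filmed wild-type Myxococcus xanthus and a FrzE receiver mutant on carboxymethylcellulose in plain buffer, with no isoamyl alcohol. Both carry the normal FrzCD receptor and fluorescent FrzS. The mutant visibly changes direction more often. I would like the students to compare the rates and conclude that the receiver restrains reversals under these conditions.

Your comparison is sound. Receiver mutants become misleading when strong chemical stimulation or a hyperactive receptor makes their reversals collapse, apparently from excess signal. Your cells have a normal receptor and no added stimulus, so more reversals can be read directly as loss of inhibition.

Have students score frames about 15 seconds apart for at least 10 minutes per cell, counting direction changes accompanied by a FrzS pole switch. Divide by tracked time and compare strains across independent cultures. A reproducibly higher rate supports your conclusion without any dose series or additional mutants.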